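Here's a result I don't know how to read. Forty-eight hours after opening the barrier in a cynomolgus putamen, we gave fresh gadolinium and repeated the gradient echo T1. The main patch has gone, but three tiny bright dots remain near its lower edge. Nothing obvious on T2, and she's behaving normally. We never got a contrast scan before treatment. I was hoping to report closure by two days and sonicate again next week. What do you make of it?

Those dots are most likely normal vessels. Lenticulostriate arteries enter the putamen from below, and they and nearby veins can look bright on gradient echo T1 after gadolinium. Small residual leaks or microbleeds are less likely, though normal T2 and behaviour don't exclude them.

First make thin maximum intensity projections and compare with the untreated side. Vessels join into lines across slices and usually have counterparts opposite. Then register to the treatment-day scan, since dots outside the original opening also favour vessels.

Before sonicating next week, get T2* or susceptibility-weighted images, plus matched gradient echo T1 scans before contrast, immediately afterwards and at 15 to 20 minutes. Vessels fade with the blood signal, whereas leaks persist or spread. Brightness before contrast suggests arterial inflow or blood products, and an inferior saturation band should suppress inflow. A rounded, blooming dark spot that doesn't follow a vessel suggests a microbleed.

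After contrast, add a 3D variable-flip-angle turbo spin echo (T1-SPACE, TR about 700 ms, TE about 6.4 ms at 3 T), which darkens flowing blood while leaked gadolinium stays bright. This may not separate them on every setup, and slow veins can stay bright, so check that vessels on the untreated side go dark and trace remaining dots in three planes.

If the dots are vessels, go ahead, report no detectable parenchymal enhancement at 48 hours, and keep the new scans as her baseline. If they have vanished on comparable gradient echo images, they may have been slowly closing leaks, so claim closure only by that later scan. If you find leakage or bleeding, postpone and involve your vet. For now, report that the main enhancement resolved, leaving three punctate foci that are probably vascular.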